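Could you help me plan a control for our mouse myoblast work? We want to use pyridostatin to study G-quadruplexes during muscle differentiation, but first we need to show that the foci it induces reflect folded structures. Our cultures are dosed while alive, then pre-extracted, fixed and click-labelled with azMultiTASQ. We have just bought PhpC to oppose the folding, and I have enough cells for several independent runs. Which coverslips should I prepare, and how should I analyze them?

The usual approach is to compare PhpC plus pyridostatin with pyridostatin alone and look for a drop, but that assumes PhpC adds no foci of its own. In cells prepared your way, it can lift nuclear counts around one and a half times and cytoplasmic counts four to five times. That lift can conceal a weakened ligand response, so judge the ligand against each background.

1. In every run, prepare vehicle (V), pyridostatin (L), PhpC only (P), and PhpC followed by pyridostatin (PL). The P coverslip is what makes PL interpretable.
2. Find the lowest subtoxic pyridostatin dose that dependably adds foci, starting at 2 µM. PhpC binds weakly and may be overwhelmed by more.
3. Give 20 µM PhpC, wait one hour, add the ligand, and incubate for another four hours.
4. Pre-extract and fix, apply 20 µM azMultiTASQ for one hour, and click on the dye.
5. Score nuclei and cytoplasm separately, omitting nucleoli and holding thresholds constant within a run. Trace faint cells by hand.
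6. From each run's means, calculate L/V, PL/P and R = (PL/P)/(L/V). Test log R against zero across runs. Suppression requires a clear rise in L/V and an R below one. Merely finding no significant difference between PL and P is insufficient.
7. Report P/V, confirm that PL − P is smaller than L − V, and inspect crowded cells for merged spots. A high baseline or a saturated count can lower R without any suppression.
8. Confirm with the same four groups stained for γH2AX, a damage marker that PhpC alone is not expected to shift. You may need about 10 µM pyridostatin for this.

Support for this assay is limited and noisy, and the baseline rise is unexplained. Your own P/V will show whether it occurs in myoblasts.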